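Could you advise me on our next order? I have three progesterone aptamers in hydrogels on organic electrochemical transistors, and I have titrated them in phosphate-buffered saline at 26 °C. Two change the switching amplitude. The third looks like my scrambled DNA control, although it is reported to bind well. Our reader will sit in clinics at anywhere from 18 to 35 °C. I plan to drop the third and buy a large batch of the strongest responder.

Keep all three for now. Transistor signals can disappear or flip with temperature while binding continues, probably because the aptamer refolds differently. Progesterone's neutrality is no obstacle, since refolding can evidently change capacitance even in dilute gels in saline.

Titrate triplicate gels and controls at 18, 21, 25, 30 and 35 °C. Subtract each temperature's own blank amplitude and keep the sign. Check flat responses by calorimetry. Order the aptamer that responds strongly in one direction throughout, or thermostat the reader away from any null. Evidence beyond cortisol is lacking, so yours may never reverse.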